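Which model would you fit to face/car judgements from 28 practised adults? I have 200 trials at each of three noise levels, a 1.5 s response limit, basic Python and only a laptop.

I'd fit a drift diffusion model to each person using PyDDM. Your 600 trials per person are enough for individual fits, and it runs on a laptop with basic Python.

Give each noise level its own drift rate, and share boundary separation, starting point and non-decision time, assuming the levels were intermixed. Code the boundaries as face and car, with drift changing sign by stimulus. Fix diffusion noise at 1, include 2% lapses and initially leave out across-trial variabilities, which are hard to estimate.

Practised people may demand less evidence as even an unpenalized deadline approaches, so compare fixed and linearly collapsing bounds using BIC. Allow drift variability in both, since it also produces slow errors. Collapse isn't universal, so check for rare timeouts together with accuracy falling to roughly chance at 1.5 s, even at low noise. See which model reproduces your timeouts and late accuracy, which BIC barely reflects. If timeouts exceed a few percent, account for them in the likelihood, since simply dropping them distorts the slow tail.

Start with one participant and a 5 ms time step, with RTs in seconds. Simulate from that fit and refit to check that you recover the parameters. Then run everyone, plot predicted against observed accuracy and RT quantiles, and compare drifts with a repeated measures ANOVA.

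A hierarchical fit in HSSM is better if errors are very scarce or individual differences are your focus, though it is slower. EZ-diffusion gives a quick sanity check, but assumes fixed bounds and no face or car bias.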